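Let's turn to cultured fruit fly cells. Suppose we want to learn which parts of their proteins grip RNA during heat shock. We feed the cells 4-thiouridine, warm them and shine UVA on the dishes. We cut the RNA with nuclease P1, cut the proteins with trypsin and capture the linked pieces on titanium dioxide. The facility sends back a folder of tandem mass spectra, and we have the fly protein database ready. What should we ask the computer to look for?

In data prepared this way, the commonest attachment on a crosslinked peptide can be one nucleotide with two phosphates. You wouldn't guess that from P1, which leaves one phosphate per nucleotide. Perhaps crosslinked dinucleotides break down along the way, although that is unproven.

So write down two numbers. The monophosphate, having lost H₂S, adds 306.0253 daltons. The diphosphate adds 385.9916. Enter both as cleavable adducts, and keep both when you shorten your list. A search restricted to the first will finish quite happily while overlooking what may be most of your answer.

Now, couldn't the heavier species just be a phosphopeptide carrying the lighter adduct? The total mass is identical. To find out, give a parallel sample lambda phosphatase, which dephosphorylates proteins and largely spares nucleotides. Search separately for ordinary phosphopeptides to see that they have dropped. Expect the diphosphate to hold its place, which points to phosphate on the nucleotide. For any particular site, you still need fragment ions.

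This expectation rests on limited yeast work, so in flies we count the adducts ourselves.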